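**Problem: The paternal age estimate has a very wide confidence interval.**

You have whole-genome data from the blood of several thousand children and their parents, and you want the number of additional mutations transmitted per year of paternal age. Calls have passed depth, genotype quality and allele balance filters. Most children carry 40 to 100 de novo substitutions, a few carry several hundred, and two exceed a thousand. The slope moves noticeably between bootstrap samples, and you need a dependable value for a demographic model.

The usual approach is to regress all filtered counts on age, treating the largest as real hypermutation. But some may consist mostly of inherited variants. When a clone with a deletion dominates a parent's blood, alleles on the lost haplotype almost disappear from the reads, and a child who inherited them is credited with hundreds of mutations. Parental depth can still pass, and retesting the child merely confirms that the variants exist.

1. Fit a negative binomial regression with an identity link: expected count = b0 + b1 × paternal age + b2 × maternal age. With N trios, flag studentized residuals at P < 0.05/N, using a t distribution with N − 3 degrees of freedom.
2. Plot every flagged child's calls by position. This is the decisive step, because parental allele loss fills one region while true hypermutation covers the genome. Counts near a thousand are especially suspect, but too few cases are known to set a cutoff, so plot them all.
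3. Inside each cluster, compare both parents' heterozygous-to-homozygous ratios with other samples. Look for one parent with depleted heterozygosity and stray alternate reads, including at rejected sites. Low depth suggests deletion, although copy-neutral loss should have the same effect.
4. Settle doubtful cases with another tissue from that parent, which should be heterozygous. Many calls should also be known polymorphisms, unless your pipeline removed those.
5. Mask the region and recount. If the remainder suits the parents' ages, nothing indicates a raised germline rate.
6. Drop artifactual and poor-quality trios, refit, and test the residuals again, since extreme counts can conceal real outliers.

Report b1 from the refitted model, stating how you handled dispersed excesses. In those, phasing significantly skewed toward one parent, against the normal 77% paternal share, suggests germline origin. Balanced phasing with surplus allele fractions below 0.4 suggests postzygotic mutation.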